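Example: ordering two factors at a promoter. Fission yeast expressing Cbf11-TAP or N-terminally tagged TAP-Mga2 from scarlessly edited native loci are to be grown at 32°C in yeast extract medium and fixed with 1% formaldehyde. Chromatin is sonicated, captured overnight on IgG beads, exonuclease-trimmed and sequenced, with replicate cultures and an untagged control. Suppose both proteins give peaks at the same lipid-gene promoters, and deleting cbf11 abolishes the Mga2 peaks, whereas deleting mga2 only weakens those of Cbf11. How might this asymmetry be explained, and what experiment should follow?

Formaldehyde links proteins to each other as well as to DNA, so a peak can represent either direct binding or tethering. Cbf11 is a CSL-family DNA-binding protein, whereas Mga2 is a membrane-anchored regulator whose released N-terminal portion enters the nucleus.

The tags could conceivably impair either factor. To create this asymmetry, however, a tag would have to make Mga2 artificially dependent on Cbf11 while preserving promoter targeting. That is unlikely. Scarless editing retains native regulation, and the N-terminal tag follows the active Mga2 fragment. Both proteins reach the expected promoters, and tagged Cbf11 still responds to loss of Mga2. Serious impairment should also show as deletion-like poor growth. Nonspecific capture on IgG beads is covered by the untagged control.

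Deleting cbf11 could instead reduce Mga2 abundance or processing through altered lipid metabolism. Abolishing the peaks would require a severe loss of nuclear Mga2, whereas reduced lipid unsaturation would be expected to favour its activation. An immunoblot for the processed form would check this.

The likeliest explanation is that Cbf11 binds DNA and recruits Mga2, which in turn stabilizes Cbf11 occupancy, directly or by keeping the promoter accessible. This establishes dependence rather than order of arrival. The next experiment is to mutate the CSL motif in one native target promoter, such as that of ole1 or cut6, and measure both proteins there by ChIP. Both should disappear from that site while remaining at unedited promoters. Co-immunoprecipitation from nuclease-treated extracts, with one partner carrying a tag lacking protein A, would then test their physical association.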